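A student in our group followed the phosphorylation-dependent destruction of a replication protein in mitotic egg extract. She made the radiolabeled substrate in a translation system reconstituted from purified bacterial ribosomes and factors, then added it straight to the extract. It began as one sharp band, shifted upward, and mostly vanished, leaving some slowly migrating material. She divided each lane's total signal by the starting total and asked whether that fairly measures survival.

The reconstituted translation system is the deciding detail, because it contains no lysate protein kinases. With reticulocyte lysate, a substrate can be phosphorylated as it is made, then reach a protected hyperphosphorylated state sooner in mitotic extract. That possibility warrants comparing untreated substrate with a portion exposed to phosphatase beads and then desalted. Her protein enters the extract without that head start, so the treatment would add nothing. The slow material arose in the extract and belongs in the total. Her calculation stands, and she can proceed with her replicates.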